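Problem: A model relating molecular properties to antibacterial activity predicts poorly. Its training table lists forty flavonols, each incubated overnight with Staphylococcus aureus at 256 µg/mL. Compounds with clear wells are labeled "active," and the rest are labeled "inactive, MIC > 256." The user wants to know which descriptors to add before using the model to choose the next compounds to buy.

Every "inactive" label rests on a single high concentration. Some flavonols allow growth again at two to four times their minimum inhibitory concentration (MIC), so potent compounds could be sitting in the negative class. New descriptors cannot repair wrong labels.

First, change those entries to "no inhibition at 256 µg/mL after T hours; MIC not determined," filling in the incubation time.

Next, retest each compound in doubling steps from 8 to 512 µg/mL, using equal solvent and cell-free compound blanks. Score each well separately. Count a compound as a hit if blank-corrected growth falls by at least half relative to the solvent control at any dose. Do not borrow a range from a close analog, because some flavonols need more compound or kill without regrowth. Avoid dose averages and forced sigmoid fits, which can hide a narrow window.

Results vary between laboratories even for one compound, and your strain may show no reversal. Confirm any that appears by repeating the series and recording OD600 hourly for 24 hours. Then retrain on the revised labels before ordering anything.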